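When two processes yield the same visible result, stopping one may change surprisingly little. On endothelial cells grown in serum, the protein annexin A2 is clipped by both plasmin and a chymotrypsin-like enzyme. Their products are almost equal in size, so either inhibitor alone leaves a similar band on a blot. Keeping the protein whole takes both inhibitors. Anyone who wants to halt an outcome must therefore account for every way of reaching it.

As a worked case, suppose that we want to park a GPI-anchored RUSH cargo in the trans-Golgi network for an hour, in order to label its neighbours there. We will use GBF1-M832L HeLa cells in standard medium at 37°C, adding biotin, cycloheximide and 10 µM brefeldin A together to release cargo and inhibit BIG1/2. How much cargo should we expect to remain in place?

This plan closes one exit and counts on nothing leaving. Brefeldin A corresponds to the single protease inhibitor, and lost Golgi fluorescence to the clipped band. The second enzyme's counterpart is a particular fact of this system: with BIG1/2 inhibited, microtubule-dependent tubules continue to remove cargo, apparently unsorted. Exit slows only about twofold, so expect most of the cargo to have gone within the hour. We would label the wrong compartments, and might decide that BIG1/2 hardly control export.

To hold the cargo, add 10 µM nocodazole four hours before release and maintain it. Together, the drugs prevent detectable exit for two hours, although the stacks will be scattered. Verify this by following Golgi fluorescence with and without nocodazole, each with and without brefeldin A. Cells given nocodazole alone should still export, and those given brefeldin A alone should show excess cargo-bearing tubules.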